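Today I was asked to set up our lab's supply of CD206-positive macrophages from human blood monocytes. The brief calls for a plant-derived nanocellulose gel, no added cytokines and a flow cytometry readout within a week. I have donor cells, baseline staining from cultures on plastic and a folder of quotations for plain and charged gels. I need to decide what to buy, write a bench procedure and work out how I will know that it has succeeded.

The purchase matters most. My instinct is to order the standard anionic gel, but that usually means carboxylate, and I could lose half my positive cells. At similar stiffness and substitution, phosphate should get me around four in five, whereas sulfate would be barely better than plain fibrils. The reason is unknown, but charge alone is no guide.

My procedure will be as follows.

1. I will order 0.5% phosphorylated wood nanofibrils with about 0.84 mmol/g phosphate. Multiplying by 0.162 gives a degree of substitution near 0.14.
2. I will autoclave the gel at 121°C for 15 minutes.
3. Using a positive-displacement pipette, I will work one volume of 10× PBS into 19 volumes of gel.
4. I will add one volume of concentrated monocytes to 20 volumes of salted gel. These small additions keep it close to its starting strength. Seeding density needs a pilot.
5. I will place 40–50 µL in each well of a 96-well plate and top up to 200 µL with serum-free MammoCult containing 10% proliferation supplement, glutamine, antimicrobials and 4 µg/mL heparin. Heparin usually comes from animals, so I cannot assume the system is animal-free.
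6. I will feed with 100 µL on day three and analyze on day six.

Every donor needs unstimulated and M-CSF/IL-4 controls, and I will record both percentage positive and intensity, since brightness varies between donors. Any comparison gel must match in storage modulus at 37°C.

ATP may read low without extra death, so I will add resazurin and a dead-cell dye, and measure day-six viability directly.

Support for this comes from few donors and a single phosphorylated material, so each new batch gets checked. I should also warn colleagues to expect cells that lack CD163 and release more IL-1β than those on plastic. They may not replace conventional M2a macrophages, and any claim of CD206-mediated uptake will need a competition control.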